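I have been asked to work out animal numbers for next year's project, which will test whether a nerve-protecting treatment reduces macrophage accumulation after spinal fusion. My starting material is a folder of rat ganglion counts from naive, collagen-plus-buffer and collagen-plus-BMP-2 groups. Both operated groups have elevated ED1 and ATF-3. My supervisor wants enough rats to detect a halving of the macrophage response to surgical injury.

Halving what, though? Buffer minus naive includes the sponge, which can attract macrophages to ganglia even without apparent contact. ATF-3 cannot settle this, since an operation with no implant can raise it equally while leaving fewer macrophages. I could be planning around an inflated effect and ordering too few rats.

I need a pilot with identical surgery, with and without buffered collagen, plus naive animals. I will count ED1-positive cells per area in ganglion and nerve around day 7, then size the project on half of surgery alone minus naive. Evidence on the sponge's share is sparse, so I must measure ours.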